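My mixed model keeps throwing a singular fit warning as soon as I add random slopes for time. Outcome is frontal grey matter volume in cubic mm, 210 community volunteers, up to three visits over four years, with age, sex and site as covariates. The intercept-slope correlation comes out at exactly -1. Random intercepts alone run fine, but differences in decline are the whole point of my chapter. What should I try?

Most likely the data contain too little information about individual slopes. With at most three visits over four years, true differences in decline can be swamped by measurement error, and a correlation of -1 means the fit has hit a boundary. It doesn't show that everyone declines equally. I'd work through this order:

1. Express volume in cubic centimetres and time in years, centred near mean follow-up. Use centred baseline age, so that age doesn't duplicate time. This removes avoidable numerical trouble.
2. Plot each person's trajectory and count how many have three visits. Inspect jumps of several percent for failed segmentations or scanner changes. If scans were processed independently, rerun them through a longitudinal pipeline, which is your best chance of reducing noise.
3. Add intracranial volume, since head size dominates the intercept variance, and try log volume. If larger brains simply lose proportionally more, that alone can push the correlation negative.
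4. Drop the correlation, using (1 | id) + (0 + time | id) in lme4. Compare this with the intercept-only model by likelihood ratio test, halving the p value for the boundary, and bootstrap an interval for the slope SD. Report where you centred time, because this model depends on it.
5. If it remains singular, fit it in brms with a weakly informative prior on the slope SD and an LKJ(2) prior on the correlation. This shows how much variation is compatible with your data, but check sensitivity to the priors.

Your chapter can survive a slope variance near zero. You can still test who declines faster through interactions such as time by baseline age or time by your exposure, which can be detectable when the variance isn't. Keep the random slope where estimable, since omitting it can make those tests optimistic. Avoid exporting individual slopes from the singular model, because at a correlation of -1 they are just the intercepts rescaled.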